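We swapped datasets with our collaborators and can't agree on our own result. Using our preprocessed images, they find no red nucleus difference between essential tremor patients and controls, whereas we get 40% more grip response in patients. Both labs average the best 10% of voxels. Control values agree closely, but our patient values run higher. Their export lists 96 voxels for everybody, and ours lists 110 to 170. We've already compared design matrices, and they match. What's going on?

You're almost certainly using different red nucleus masks. A constant 96 voxels suggests one atlas mask, while 110 to 170 suggests individual outlines. Your best 10% therefore comes from a different pool. In a small nucleus that can shift one group more than the other, so agreement in controls validates neither mask.

Your larger masks may include more widespread activation, vessels or noisy voxels in patients, especially if whoever drew them knew the diagnosis or saw the activation. Alternatively, their atlas fits patients poorly and misses real signal that your outlines capture.

Swap masks and rerun both scripts. If the result follows the mask, test whether each person's discrepancy differs between groups, and plot it against your voxel count. Then overlay both masks and your selected voxels for the five most discrepant patients, ideally on T2 or susceptibility images. Selected voxels outside the nucleus mean your outlines need redrawing blind, under one written rule. Voxels inside it but beyond their mask mean their registration or label needs fixing. If the result follows the script, compare resampling, thresholding, whether you rank by t value or amplitude, and whether voxels are chosen once or per condition.

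Before rerunning the group test, agree to select voxels in one run and measure them in another, or use the whole-nucleus mean. Tremor can make patients' data noisier, which inflates a best 10% chosen from the same data. Treat the 40% as unconfirmed until it survives that at roughly the same size under both masks. If they still disagree, report both estimates with confidence intervals and call the result dependent on the method.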